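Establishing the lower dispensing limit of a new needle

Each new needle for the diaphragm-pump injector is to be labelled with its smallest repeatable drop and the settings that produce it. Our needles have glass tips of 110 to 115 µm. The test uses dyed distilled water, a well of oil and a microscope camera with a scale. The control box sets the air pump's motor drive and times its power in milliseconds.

1. Fill the needle and select full drive for 10 ms. Do not start low: weaker pressure requires longer pulses to eject stably, making the minimum about twice as large.
2. Image repeated drops beside the scale. Compute V = πd³/6 only for intact spheres, because other shapes give false volumes.
3. Change only the duration, and note the shortest and longest stable pulses. Excessively short pulses are unreliable even at full drive. The smallest stable drop should be around 25 nL, at 10 ms or less.
4. Run a second series at reduced drive and compare minima and spread, since that figure is established for a single pump design. Expect a standard deviation near 15% of volume in both series.
5. Fit volume to duration across the stable range, then make fresh drops to verify the setting. A change of needle, liquid or pressure calls for a new calibration.
6. Label the needle with full drive and its shortest stable pulse if that yielded the smaller drop. Otherwise, record the setting that delivers the needed dose with less spread.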